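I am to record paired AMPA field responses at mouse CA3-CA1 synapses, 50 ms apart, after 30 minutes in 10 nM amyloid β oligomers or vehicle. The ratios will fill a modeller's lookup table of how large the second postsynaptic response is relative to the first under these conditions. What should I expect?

The treatment could touch both the source of this signal and its receiver, and such effects can hide each other. Release may rise, lowering the ratio, while resting receptor desensitization may push it back. That account is unreplicated, and labs' findings on desensitization conflict, so anyone inferring release from a flat ratio should check by imaging.

But am I inferring release? The table asks only for relative postsynaptic response size. Any desensitization belongs in that number, and blocking it would give the modeller the wrong quantity.

I expect little change or some decrease, and the recordings will tell me which. I'll use ordinary saline, divide mean second slope by mean first slope, and hand over the ratios.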